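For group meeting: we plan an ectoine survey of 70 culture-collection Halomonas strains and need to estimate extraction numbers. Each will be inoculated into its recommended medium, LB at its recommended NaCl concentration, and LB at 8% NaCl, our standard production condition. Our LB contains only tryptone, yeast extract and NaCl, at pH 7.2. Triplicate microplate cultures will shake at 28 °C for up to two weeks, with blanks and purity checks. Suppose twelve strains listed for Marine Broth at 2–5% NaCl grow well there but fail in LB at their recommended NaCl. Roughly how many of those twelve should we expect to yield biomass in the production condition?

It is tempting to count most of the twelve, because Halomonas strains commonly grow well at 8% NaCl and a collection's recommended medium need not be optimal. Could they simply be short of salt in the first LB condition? They could, because their recommended NaCl belongs to a broth containing other sea salts. Matching NaCl alone lowers total salinity, and the requirement itself may shift in a different base. Their failure therefore does not establish that LB lacks a nutrient.

No argument from the recipes gives the number that will recover. What has been found experimentally for such strains, on limited evidence and without an established mechanism, is that they often need more NaCl in LB, and about three in four of these low-salt failures grow at 8% with nothing else added.

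We should expect roughly nine of the twelve and allow 27 extractions for them, or we risk underbudgeting. Subculturing the positive wells in 8% LB will confirm that the growth is sustained.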